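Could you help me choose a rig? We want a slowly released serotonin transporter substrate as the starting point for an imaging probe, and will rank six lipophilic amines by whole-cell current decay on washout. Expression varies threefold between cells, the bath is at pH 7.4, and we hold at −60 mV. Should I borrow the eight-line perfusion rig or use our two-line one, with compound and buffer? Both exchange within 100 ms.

Most people would worry about the uneven expression, but you are fitting rates, so the different amplitudes need not trouble you. I'm more interested in the assumption that clearing the bath removes a compound that can cross membranes. A cell loads with such a compound during exposure and gives it back afterwards, so the signal may last as long as the store does, however briefly each molecule binds.

Your amines enter as neutral bases, inhibit the transporter from inside, and then leak out and reactivate it. Your ranking could therefore favour the best cell loader, and you might build a probe on something released as promptly as serotonin. Experience varies between labs, so test this in your cells.

Borrow the eight-line rig, because you need more solutions. Record everything, serotonin included, at pH 5.5 with 10 mM MES, leaving the pipette at pH 7.2. That cuts the neutral fraction about 80-fold, yet decay in buffer can still be misleadingly slow. Apply each amine for 5 seconds at five to ten times its Km, then compare a buffer wash with a direct switch into 100 µM cocaine, also at pH 5.5, to prevent rebinding. Treat serotonin identically and fit single exponentials. The whole difference may vanish, leaving everything near 3 s⁻¹, where the transporter's return step hides the off-rates. Shortlist only the compounds that stay slower in cocaine.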